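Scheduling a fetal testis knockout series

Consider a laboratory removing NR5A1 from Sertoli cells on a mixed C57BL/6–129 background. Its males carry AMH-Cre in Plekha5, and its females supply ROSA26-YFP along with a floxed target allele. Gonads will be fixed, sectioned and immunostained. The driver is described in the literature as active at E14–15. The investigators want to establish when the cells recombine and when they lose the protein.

Begin sampling well before the quoted date, which marks only a time by which recombination has occurred. Sertoli labeling can be essentially complete at E12.5, and NR5A1 can be gone a day afterward. A series starting at E12.5 may thus miss onset entirely.

1. Collect PCR-sexed E11.5 embryos, followed by E12.5, E13.5 and E14.5. Include Cre-positive reporter controls with wild-type Nr5a1.
2. Recognize Sertoli cells by GATA4 or WT1 plus cord position where available, because AMH and SOX9 fade after NR5A1 loss. Exclude the PAX8-positive rete testis, where the driver is inactive.
3. Calculate, per embryo, labeled Sertoli cells divided by all Sertoli cells, and protein-negative labeled cells divided by all labeled cells. Leydig cells provide an internal NR5A1 staining control.
4. Verify excision by PCR on sorted fetal YFP-positive cells, since deleted cells may die before birth.
5. State each transition as an interval between stages.

Evidence for this schedule is narrow and reports conflict, so verify it locally. E11.5 is only a candidate baseline, and full labeling there means onset remains unbracketed.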